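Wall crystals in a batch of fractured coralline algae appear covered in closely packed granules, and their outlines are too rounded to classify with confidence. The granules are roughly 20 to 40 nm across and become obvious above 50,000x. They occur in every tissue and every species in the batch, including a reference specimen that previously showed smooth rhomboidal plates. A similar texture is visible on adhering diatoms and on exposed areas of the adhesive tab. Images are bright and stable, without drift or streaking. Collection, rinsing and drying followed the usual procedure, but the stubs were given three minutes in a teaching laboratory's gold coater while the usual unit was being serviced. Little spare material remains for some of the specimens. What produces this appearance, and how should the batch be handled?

The granules are almost certainly an overly thick, coarse gold coat, since they also cover the diatoms and adhesive.

1. Keep the stubs for anatomy, but mark crystal shape as unscorable. Avoid stripping the gold, which risks the carbonate, or recoating, which buries it further.
2. Test a fresh reference chip with 3 to 5 nm of platinum or iridium, or wait for the usual coater. If limited to the teaching unit, try 20 to 30 seconds. Smooth plates will confirm the diagnosis.
3. Once that works, refracture the coated chips and coat the new faces. The gold is superficial, so this saves your spare material.

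For pieces too small to split again, image a tiny uncoated spare at 1 to 2 kV, ideally on a field emission instrument.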